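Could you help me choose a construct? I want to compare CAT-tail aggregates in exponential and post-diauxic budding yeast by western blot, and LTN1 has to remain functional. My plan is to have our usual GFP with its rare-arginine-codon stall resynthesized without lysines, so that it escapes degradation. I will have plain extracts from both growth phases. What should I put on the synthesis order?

That GFP gains tails but shows no aggregates in plain wild-type extracts. Try the complete Protein A design: three N-terminal HA copies, a ZZ domain with every lysine changed to arginine, a hammerhead ribozyme and in-frame GFP, with lysine-free junctions and no intervening stop. It gives an aggregate-like smear, on limited evidence from gel migration. Why the two differ is unknown, so changing only the protein may not work. Clear lysates gently and blot up to the wells. Compare growth phases only after you see a smear there that vanishes in rqc2Δ cells.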